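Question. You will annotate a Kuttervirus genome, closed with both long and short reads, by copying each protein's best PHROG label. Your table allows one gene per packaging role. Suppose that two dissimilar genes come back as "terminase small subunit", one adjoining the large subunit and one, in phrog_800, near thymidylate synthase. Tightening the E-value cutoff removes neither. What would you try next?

Model answer. Misassembly is an unlikely explanation, since two kinds of read support the genome.

Both names are borrowed from a group on the strength of resemblance. A score establishes membership of that group without testing what the group was called, so a misnamed group survives stricter thresholds. Here, trusting both PHROG names would probably add a false packaging gene and hide a metabolic one.

The label on phrog_800 in the September 2021 release is probably wrong. In Kuttervirus it repeats a role already filled, its gene sits among nucleotide metabolism genes, and its protein matches deoxynucleoside kinase structures. I would compare both candidates' profiles with pdb70, considering hits above 80% probability and below an E-value of 1e-3 that cover most of the protein. If structure and neighbours agree, I would keep the gene beside the large subunit as the small terminase and rename the other "putative deoxynucleoside kinase", recording the old label, release and evidence.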